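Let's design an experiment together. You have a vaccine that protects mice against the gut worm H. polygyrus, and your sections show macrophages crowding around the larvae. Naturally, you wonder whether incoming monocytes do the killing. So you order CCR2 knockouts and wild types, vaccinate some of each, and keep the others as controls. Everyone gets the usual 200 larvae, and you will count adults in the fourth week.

Now think about what the parasite does while you wait. It grows inside the bowel wall, and seven to nine days in, it breaks out. A normal mouse tolerates that. An unvaccinated knockout can die with blood in its intestine, even as the vaccinated knockouts next door go on to clear their worms. There goes one corner of your two-by-two table, and your interaction test with it.

We don't know the mechanism, and the evidence is too slim to predict losses in your colony. So you test a few unprotected knockouts beforehand. You decide when you will euthanise, and from days six to ten you look closely for pale, hunched mice, falling weight and bloody droppings.

If you lose animals, collect matched groups on day five or six. You'll learn how many larvae settled and which cells arrived, though nothing yet about expulsion.

For that, ask whether vaccinated knockouts end up with more worms than vaccinated wild types, keeping unvaccinated wild types to show the inoculum worked. And always tell your reader who survived. A mouse that died before counting never goes down as worm-free.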